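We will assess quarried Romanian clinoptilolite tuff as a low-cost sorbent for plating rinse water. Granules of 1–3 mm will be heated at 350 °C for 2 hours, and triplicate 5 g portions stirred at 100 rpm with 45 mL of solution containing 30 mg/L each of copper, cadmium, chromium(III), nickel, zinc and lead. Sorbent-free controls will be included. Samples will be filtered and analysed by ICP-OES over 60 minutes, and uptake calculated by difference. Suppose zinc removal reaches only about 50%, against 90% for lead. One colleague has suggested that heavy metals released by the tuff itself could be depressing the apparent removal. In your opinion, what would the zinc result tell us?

Natural tuff contains trace metals, and sorbent-free controls cannot reveal their release, so the suggestion deserves a mass balance. Each vessel holds 1.35 mg of zinc. Turning a true 90% removal into an apparent 50% would require an extra 0.54 mg in solution, or about 110 mg per kilogram of tuff. Ordinary tuff contains roughly tens of milligrams of zinc per kilogram in total, mostly locked in minerals, and only a small part could dissolve within an hour. Leaching is therefore very unlikely to explain the gap. A tuff blank in metal-free water at matching pH would quantify it.

Heating and stirring could also alter the sorbent. Clinoptilolite generally withstands 350 °C, losing water that it regains on wetting, so framework collapse is unlikely. Stirring may shed some fines, but filtration should remove most, and escaped fines would hardly account for 15 mg/L of zinc.

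The tuff can also raise the pH through proton exchange or carbonate impurities, precipitating some chromium, copper or lead that is then filtered out and counted as uptake. Recording the final pH would help identify this. It could enhance lead removal, but would not create falsely poor zinc removal.

The zinc result would thus show real, moderate removal, about 0.135 mg/g, under these competitive, one-hour conditions. It fits clinoptilolite's strong preference for lead, which sheds its hydration water more readily than zinc. It would not indicate exhausted capacity, since all six metals together supply only about 0.05 meq/g against a typical exchange capacity of roughly 1–2 meq/g. Weaker affinity and slow diffusion into 1–3 mm granules are the likely limits. If uptake is still rising at 60 minutes, finer material or longer contact should help, but as tested the tuff would leave about 15 mg/L of zinc and need further treatment.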